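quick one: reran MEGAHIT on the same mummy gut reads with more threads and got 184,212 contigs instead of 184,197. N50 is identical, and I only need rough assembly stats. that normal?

Yes, that's normal. MEGAHIT can give slightly different results with different thread counts, because the order of parallel operations affects how a few borderline parts of the graph get resolved. A difference of 15 contigs in 184,000 is under 0.01%, so use either run and note the version and command, including threads.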